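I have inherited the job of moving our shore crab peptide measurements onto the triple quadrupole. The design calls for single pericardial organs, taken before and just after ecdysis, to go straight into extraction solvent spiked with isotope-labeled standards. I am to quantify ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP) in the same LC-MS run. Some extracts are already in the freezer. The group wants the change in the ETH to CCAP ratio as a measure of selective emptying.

What could lower that ratio besides secretion? My labeled standards correct for losses after the tissue reaches the tube, but they cannot account for anything left in the crab. ETH is packed onto the anterior and posterior bars, which are easy to lose when the organ turns transparent and fragile at the molt. CCAP runs through the ventral trunks too. An organ without its bars could therefore look roughly 95% depleted of ETH while giving respectable CCAP. I could only trust a reference confined to the same regions.

So my decisive check happens at the microscope. I will map both peptides by double labeling spare whole mounts, then score the bars of every assay organ before it touches solvent. I will reject organs on anatomy alone and tally rejections by stage. Trimming the bars from some intermolt organs and comparing them with complete ones will show how large the artifact is in my hands.

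Only intact organs will enter 1 − (ETH after / ETH before). For the unscored frozen extracts, I will report pmol per organ, with a warning about tissue loss and no depletion figure.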